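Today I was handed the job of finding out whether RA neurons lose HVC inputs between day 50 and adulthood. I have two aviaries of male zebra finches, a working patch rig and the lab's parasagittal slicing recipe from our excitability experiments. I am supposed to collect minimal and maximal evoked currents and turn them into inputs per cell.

A maximal current sums only the axons that still run from my electrode to the cell, so my count depends on the blade's path. Our recipe suited excitability, but I cannot assume the tract stays parasagittal just because its ends are equally lateral. Cut fibers could even masquerade as pruning. I will make a 26° ramp and glue the hemispheres on it dorsal side down. Since that number is little more than anecdote, I will first leave one side flat in pilot birds. If tilting increases maximal currents while single-fiber currents hold steady, I will standardize on it.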